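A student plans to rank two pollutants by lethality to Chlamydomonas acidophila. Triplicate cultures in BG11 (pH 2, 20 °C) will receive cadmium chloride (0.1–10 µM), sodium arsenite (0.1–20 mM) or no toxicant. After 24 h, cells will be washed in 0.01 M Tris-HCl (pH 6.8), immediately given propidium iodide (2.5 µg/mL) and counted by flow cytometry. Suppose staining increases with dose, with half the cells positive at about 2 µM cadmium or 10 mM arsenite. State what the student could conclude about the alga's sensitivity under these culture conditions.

The first question is whether each dose reaches the cells as intended. Cadmium could be bound by EDTA or precipitated by phosphate in BG11, but at pH 2 these ligands are heavily protonated, so it should remain dissolved and largely available. Any loss would only make its true potency greater.

Arsenite becomes neutral arsenous acid, consuming about one proton per molecule. Medium at pH 2 holds only roughly 10–20 mM acid, depending on the acid used, so an unadjusted stock would raise the pH appreciably at 10 mM and could exhaust the acid at 20 mM. This could shift the arsenite midpoint. It cannot reverse the ranking, however, because 1 mM arsenite barely changes the pH and still leaves most cells unstained at 500 times the cadmium midpoint.

The cells then pass through the wash and into the cytometer. Transfer to pH 6.8 might injure an acidophile, but the exposure is brief, its cytoplasm is already near neutral, and untreated cells would reveal substantial damage. Washing also removes acid and toxicant before propidium iodide enters damaged cells and binds nucleic acids. Completely lysed cells could be left in the supernatant or gated out as debris, which would understate death. Such losses might move either midpoint somewhat, but are very unlikely to account for a gap of more than three orders of magnitude when both series show increasing staining.

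The student can conclude that cadmium is far more lethal than arsenite to this alga under these conditions, judged by loss of membrane integrity at 24 hours. The nominal half-lethal concentrations are about 2 µM and 10 mM, a roughly 5,000-fold molar difference. Quoting the arsenite value specifically for pH 2 requires the dosed medium to have been adjusted to that pH, but the ranking holds either way.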